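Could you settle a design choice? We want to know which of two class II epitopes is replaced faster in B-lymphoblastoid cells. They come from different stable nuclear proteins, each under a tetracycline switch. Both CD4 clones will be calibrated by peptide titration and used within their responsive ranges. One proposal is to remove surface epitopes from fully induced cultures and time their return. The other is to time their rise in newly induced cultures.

Unequal clone sensitivity is the usual objection, but your titrations let you allow for it.

My concern is that the second proposal races two processes that each have a preparatory stage. The winner may just be the one that gets ready sooner, whatever its speed once under way. For you, that stage is accumulating the protein on which class II slowly draws, and it can hold back recognition for about two days. Both epitopes would look too slow, and if the proteins build up differently, you could even rank them backwards.

Go with removal. People assume that acid clears only class I, but in these cells a prolonged cold wash can clear class II recognition too, with presentation resuming afterwards. Resuspend PBS-washed cells gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise with excess complete medium, wash and reculture with expression still on. Few epitopes have been tested, so verify survival and near-complete loss for both of yours. Then fix samples over several days and compare each epitope's recovery towards its unstripped level.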